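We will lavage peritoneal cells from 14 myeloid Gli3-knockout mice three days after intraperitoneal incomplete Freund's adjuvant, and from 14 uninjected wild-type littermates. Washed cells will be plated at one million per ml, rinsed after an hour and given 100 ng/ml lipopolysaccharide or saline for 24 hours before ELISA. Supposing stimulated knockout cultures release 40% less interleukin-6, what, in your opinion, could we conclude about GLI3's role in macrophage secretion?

I picture a macrophage from each group on its way to the well. The wild-type cell has been living in a quiet cavity and is most likely a long-established resident macrophage. The knockout cell has spent three days among oil droplets and inflammatory signals. It may have arrived from the blood as a monocyte only yesterday, since many residents disappear from the lavageable pool during inflammation, and it may be loaded with ingested oil.

Would washing and plating erase that history? Washing removes soluble mediators, but the cell keeps its internal oil, its developmental identity and its altered signalling. An hour on plastic is far too short to reset these. When lipopolysaccharide arrives, a resident cell and a recently recruited, possibly primed or desensitised cell can respond very differently. That could readily change interleukin-6 by 40% or more, in either direction, with GLI3 playing no part.

I also wonder who remains after the rinse. The untreated lavage contains macrophages and many B cells, while the inflamed one contains monocytes, neutrophils and eosinophils in quite different proportions. A million plated cells will therefore leave different numbers of adherent macrophages, and 40% fewer would be enough to explain the whole result. Counting adherent cells would help with this, but would not correct their different histories. Nor would the saline wells, which only show baseline release.

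So I could conclude only that cultures from adjuvant-treated knockouts release less interleukin-6 than cultures from untreated wild types. Nothing can be assigned to GLI3, because genotype and adjuvant exposure are completely confounded. I would give both genotypes the same adjuvant injection and harvest at three days, ideally with uninjected groups of both as well. I would then check the cell mix by flow cytometry and normalise to adherent macrophages, or plate equal numbers of a sorted population.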